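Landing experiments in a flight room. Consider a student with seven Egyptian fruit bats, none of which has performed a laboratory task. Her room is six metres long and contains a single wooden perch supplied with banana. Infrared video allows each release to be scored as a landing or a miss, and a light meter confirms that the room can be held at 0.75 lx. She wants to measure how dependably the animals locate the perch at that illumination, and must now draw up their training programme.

An animal may need more information to learn a task than to perform it. Although training under test conditions is usually sound practice, naive Egyptian fruit bats started in near darkness may show little progress after a hundred or so trials apiece. Those that first master the task in a lit room can generally carry it into dim light. The probable reason is that they survey the room by sight and afterwards navigate largely from memory.

Training therefore begins at about 28 lx. Fix the perch in its final place, mark that place precisely, and allow free flight until the bats find the banana. Spread inaccessible food around the room to control for olfactory cues. Then release each bat from a variety of positions, with three minutes of rest after landings, until it attains 80% success on two consecutive days.

Only then is the room lowered to 0.75 lx. Preserve the layout and retrain to the same criterion, allowing each individual its own pace. Testing follows this second qualification. Bats with little lit experience may transfer more slowly, and further lit practice or gradual dimming is a plausible, untested remedy.

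Trained bats should succeed on about four dim flights in five, often after circling. Score these as successes and keep a separate count of direct landings. Perch placement matters greatly, since a displacement of 15 cm can make about half of dim flights fail. To probe memory deliberately, displace the perch on at most one mid-session trial daily and look for flights or clicks directed at the old site.

This procedure has a narrow evidence base, and longer training in dim light might also work, so inspect your own learning curves. It should not be assumed to suit less visual species. Nor can it answer questions about learning without vision, and even 0.75 lx may permit some sight.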